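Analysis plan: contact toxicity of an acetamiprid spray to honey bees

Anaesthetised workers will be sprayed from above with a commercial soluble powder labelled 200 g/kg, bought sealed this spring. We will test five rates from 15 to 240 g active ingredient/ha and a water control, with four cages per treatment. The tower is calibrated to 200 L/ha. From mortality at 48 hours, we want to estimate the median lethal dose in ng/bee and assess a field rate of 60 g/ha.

Mortality will be modelled against measured exposure. A product can hold roughly a quarter less active ingredient than declared, or over a third more. Dosing by the label would carry that error into every treatment without spoiling the curve, and a weak pack would make acetamiprid look safer. Evidence on the frequency of such errors is limited, so we will measure our own pack.

Before dosing, three representative portions will be assayed by validated liquid chromatography against a certified standard. We will check recovery and replicate agreement and repeat any unexpected result.

The grams of powder required will be 1000 × R × V ÷ (D × C), where R is the target in g/ha, V the batch volume in litres, D the deposit in L/ha and C the assayed content in g/kg. Half a litre for the field rate would take 0.75 g at 200 g/kg, but 0.94 g at 160 g/kg.

Each stirred solution will be sampled at loading and analysed. Discrepancies will prompt checks for settling, degradation and preparation or assay mistakes. If analysis is delayed, aliquots will be frozen with spiked stability controls and the rates corrected later.

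Discs will be sprayed and promptly weighed before, during and after each series, taking 1 µL/cm² as 100 L/ha. Measured concentration in g/L multiplied by measured deposit in L/ha will give the delivered rate. We will confirm that these rates span 60 g/ha before drawing conclusions about field use.

Dose in ng/bee will be estimated as 10 × delivered rate × 1.05 cm². This exposed area applies to anaesthetised workers sprayed from one side and varies with the product, from roughly 0.6 to 1.7 cm². Extra bees will therefore be frozen immediately after spraying for residue analysis, giving a dose specific to this powder.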